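Dear student,

Telling neutrophils from monocytes is one job of the LysM-EGFP mouse, in which the first kind of immune cell normally glows more strongly. In a spleen with established Listeria infection, that gap largely closes, and brightness assigns cells to the wrong group.

Similarly, people reprogramming rat fat cells of the stromal type into myelin producers use the marker O4 to recognise success. Yet adding just Sox10, one ingredient of the cocktail, brings it out in incompletely converted cells. Both interventions change what the identifier identifies.

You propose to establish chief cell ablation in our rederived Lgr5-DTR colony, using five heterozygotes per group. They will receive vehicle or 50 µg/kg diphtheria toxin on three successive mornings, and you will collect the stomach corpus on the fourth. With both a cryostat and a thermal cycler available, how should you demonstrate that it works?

Your intervention could blur an identity too. Like infection or Sox10, ablation changes the cells left to be measured: gland and isthmus survivors seem to increase Lgr5. Mistake them for chief cells and you might abandon a sound colony.

Their output can apparently cancel the whole decline in Lgr5 mRNA, even with chief cells virtually absent. Other groups' findings vary, so save RNA to check, but let neither qPCR nor in situ hybridization decide. Cut matched sections, stain for gastric intrinsic factor, and count positive cells per upright gland. Use 80–90% loss against vehicle as your initial standard, supported by histology.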